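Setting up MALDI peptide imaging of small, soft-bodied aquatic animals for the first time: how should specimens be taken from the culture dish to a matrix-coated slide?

I would embed them unfixed in gelatin, freeze them quickly and cut cryosections. Assuming you want endogenous peptides, start here:

1. Leave the animals unfed for a day or two to clear the gut, then transfer them to clean medium.
2. If they contract, relax them by chilling or, for marine species, with isotonic magnesium chloride.
3. Rinse for a few seconds to remove salt, using deionised water for freshwater species or isotonic ammonium formate for marine ones. Wick away the liquid.
4. Orient them in 10% gelatin, just warm enough to flow, or cold 2% carboxymethylcellulose. Avoid OCT, which suppresses ionisation.
5. Freeze immediately in isopentane on dry ice and store at −80 °C.
6. Cut 10 to 12 µm sections at about −20 °C, thaw-mount on ITO slides and vacuum dry for 20 minutes. Keep neighbouring sections for histology.
7. Spray CHCA at 5 to 7 mg/mL in 50% acetonitrile with 0.1% TFA, in about eight light passes.

If salts or lipids dominate, try 30 seconds each in cold 70% and 95% ethanol before spraying, alongside an unwashed section, since small peptides can wash out. Washed sections of fragile animals such as planarians can crack under nitrogen or in a desiccator, probably from surface tension. If yours do, wash in ice-cold 150 mM ammonium acetate for 10 seconds and pure isopropanol for 30, then transfer them still wet to a CO₂ critical point dryer, which avoids that stress. Species may differ, so compare cracking and peptide signal on adjacent sections.

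Very thin animals can instead be dried flat as whole mounts, although you will mostly sample their surface.

Photograph and mark each animal's position before freezing, because it disappears once the block turns white.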